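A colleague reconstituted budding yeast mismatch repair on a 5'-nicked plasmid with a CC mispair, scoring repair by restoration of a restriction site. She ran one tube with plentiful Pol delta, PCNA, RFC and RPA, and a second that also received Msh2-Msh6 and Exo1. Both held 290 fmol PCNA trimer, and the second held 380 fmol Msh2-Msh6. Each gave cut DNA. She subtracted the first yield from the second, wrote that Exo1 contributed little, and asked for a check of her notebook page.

That subtraction understates Exo1's contribution, because it removes a background that Msh2-Msh6 has already suppressed. Pol delta on its own restores the site by displacing the nicked strand. Msh2-Msh6 inhibits this through its PCNA interaction, without needing to bind the mispair. Her ratio of Msh2-Msh6 to PCNA trimer is 380/290, or about 1.3, enough to nearly abolish displacement product.

She should run four tubes together: the core mix, core plus Msh2-Msh6, core plus Exo1, and core plus both. Expect product from the core, almost none once Msh2-Msh6 is added, and recovery when Exo1 joins it. Exo1's contribution is the complete yield minus the yield with Msh2-Msh6 but no nuclease. She need not lower Pol delta.

She should also inspect band positions. Displacement leaves a flap that slows one fragment, whereas mature repair gives both expected sizes, so similar yields can hide different products. Total cut DNA and mature product belong in separate columns. Finally, extra PCNA should bring product back to the nearly blank tube, confirming suppression.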